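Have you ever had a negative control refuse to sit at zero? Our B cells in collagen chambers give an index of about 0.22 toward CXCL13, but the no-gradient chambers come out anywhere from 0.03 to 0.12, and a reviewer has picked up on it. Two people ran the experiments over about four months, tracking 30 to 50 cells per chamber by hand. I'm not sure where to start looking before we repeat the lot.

Noise should scatter around zero, so consistently positive controls suggest bias. I'd check your existing data in this order:

1. Check the formula. Use signed displacement along the gradient axis divided by path length, since absolute values and straightness are always positive.
2. Look for stage drift or gel flow by tracking debris. Subtract any shared movement, and seal and prewarm future chambers.
3. Split results by operator and date. If they differ, have both people retrack the same blinded, randomly flipped movies, choosing cells by a fixed rule.
4. If the controls contain CXCL13 in both gel and medium, binding or uptake might leave a weak real gradient. Compare with chemokine-free chambers before subtracting them.

With 40 cells, chance alone can shift a chamber by roughly 0.05, so the spread itself is unsurprising. Show the reviewer same-day gradient and control pairs, with experiments as replicates. If the difference holds, you probably needn't repeat anything. Otherwise, run a few blinded pairs with alternating orientation.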